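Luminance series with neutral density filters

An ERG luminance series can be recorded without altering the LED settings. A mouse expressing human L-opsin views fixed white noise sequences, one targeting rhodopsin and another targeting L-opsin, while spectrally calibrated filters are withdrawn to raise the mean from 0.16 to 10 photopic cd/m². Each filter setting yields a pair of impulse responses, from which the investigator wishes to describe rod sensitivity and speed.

Polarity must be settled before peaks are assigned. From roughly 2.5 to 10 cd/m², the rhodopsin response can look like the cone response turned over, and only slightly smaller. A routine search then misreads inverted P1 as N1.

At each setting, compute signed correlations with two templates: the rod response through the densest filter and the negated, paired L-opsin response. Build amplitude and latency curves solely from clear rod matches, and report inversions separately, unaltered. Because laboratories disagree about this behaviour, readers should test for it in their own series.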